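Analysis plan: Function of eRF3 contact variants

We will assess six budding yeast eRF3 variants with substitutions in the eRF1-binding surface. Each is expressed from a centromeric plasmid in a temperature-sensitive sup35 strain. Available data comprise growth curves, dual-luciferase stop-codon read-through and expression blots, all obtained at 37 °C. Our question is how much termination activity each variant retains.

A quick analysis could label adequate variants defective at 37 °C, because inactivated eRF3 may linger and outcompete equally expressed weak binders for eRF1. Where proteins self-assemble, resident subunits can instead disguise defects, so good growers will also be retested.

Our primary measures will be growth and read-through after doxycycline shutoff of chromosomal SUP35, with depletion verified by a blot distinguishing resident from variant. Only defects present after depletion will count as intrinsic. Because other groups' findings conflict, we will check for bias by comparing identical constructs across both hosts at 37 °C.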